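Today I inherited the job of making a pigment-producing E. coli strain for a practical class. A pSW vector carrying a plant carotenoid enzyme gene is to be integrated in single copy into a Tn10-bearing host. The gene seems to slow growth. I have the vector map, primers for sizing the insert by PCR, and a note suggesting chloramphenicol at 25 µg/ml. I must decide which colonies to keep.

Colonies appear because they resist chloramphenicol, so my plates may favour cells in which host IS10 has landed just upstream of cat, probably boosting expression. Their insert PCR would look normal. I will therefore select at about 10 µg/ml from the first plate, after checking that this suppresses the parent. Integrants can often carry IS10 even then, so I will also amplify across the cat promoter and reject clones whose product is 1.3 kb too long. Applying this to a pigment gene is an extrapolation, which that PCR will test.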